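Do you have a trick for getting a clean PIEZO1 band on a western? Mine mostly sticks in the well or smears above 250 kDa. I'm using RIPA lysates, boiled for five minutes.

Stop boiling it. PIEZO1 is a very hydrophobic protein of about 290 kDa, and heating makes it aggregate, which would explain both the material in the well and the smear. Use Laemmli buffer with a final 2% SDS and 50 to 100 mM fresh DTT, and leave it for 20 to 30 minutes at room temperature or 37 °C. Start from unboiled lysate, because the aggregates won't redissolve.

RIPA is usually fine. Extract for 30 minutes on ice with protease inhibitors, then spin at about 16,000 g for 15 minutes at 4 °C. If the lysate is stringy, treat it with Benzonase or sonicate briefly on ice before spinning, since DNA also holds protein in the well. Load about 10 to 20 µg for overexpressed PIEZO1 or 30 to 50 µg for endogenous, and freeze the rest in single-use aliquots.

Run a 3 to 8% Tris-acetate gel with its matching buffers, or a 6% Tris-glycine gel, until the 250 kDa marker is well into it. Wet transfer to 0.45 µm PVDF overnight at about 30 V in the cold, with 10% methanol and 0.02 to 0.05% SDS to help the protein leave the gel. Staining the gel afterwards will show whether the large proteins transferred.

For the next blot, split one lysate between room temperature, 37 °C and boiling, and run knockout or knockdown lysate alongside, because PIEZO1 antibodies often give nonspecific bands. Expect the real band at around 300 kDa, or higher with a fluorescent tag. If you get a doublet or a slightly fuzzy upper edge, that is probably glycosylation, and PNGase F should tighten it. Just skip the boiling step in the enzyme's protocol.

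If protein still sticks in the well, halve the load and add 4 M urea to the sample buffer, keeping it at room temperature. If the band is clean but faint, a crude membrane preparation will help more than loading extra lysate.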